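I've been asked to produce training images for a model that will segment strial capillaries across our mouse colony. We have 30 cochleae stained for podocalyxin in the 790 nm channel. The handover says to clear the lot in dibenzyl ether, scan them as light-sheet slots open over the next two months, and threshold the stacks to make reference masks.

My masks will only be right if bright means vessel. Past one or two weeks in that solvent, nonspecific strial fluorescence appears at 790 nm, and also at 647 nm, and can swamp perfectly preserved dye. Thresholding would teach the model to call that glow capillary.

I'll book slots first, then stagger clearing so that every ear is scanned within seven days, with no rocking to rupture the organ of Corti. Ethyl cinnamate clearing would cover several weeks, but two months needs checking. So does holding uncleared ears in cold buffer, so no-primary controls will accompany each batch.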